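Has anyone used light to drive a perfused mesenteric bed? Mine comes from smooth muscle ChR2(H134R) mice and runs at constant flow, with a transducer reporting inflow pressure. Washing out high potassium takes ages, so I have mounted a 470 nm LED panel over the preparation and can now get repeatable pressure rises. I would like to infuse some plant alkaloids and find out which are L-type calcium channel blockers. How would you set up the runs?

Most people would first raise the panel output until the pressure response tops out. Unfortunately, strongly lit ChR2 arteries contract nearly as well with their L-type channels blocked, so you could discard real hits. The opsin appears to carry enough calcium to do the job itself. That explanation rests on drug effects, but you can test directly where a blocker stops working in your bed.

Start with a light meter at tissue level. Make sure coverage is even and output is steady as low as 0.01 mW/mm², using neutral density filters if necessary. Step from there to around 7 mW/mm², placing plenty of points under 0.2. Leave the light on for about seven minutes each time, as constriction develops slowly, and take the plateau pressure above baseline. Then do it all again while perfusing 1 µM nifedipine, after checking that this practically wipes out the KCl response.

Fit the two datasets separately with P = Pmax/[1 + (EL50/I)^s]. P is the pressure rise, Pmax its maximum, I the intensity, EL50 the intensity giving half of Pmax, and s the steepness. Now plot 1 − P(nifedipine)/P(control) against intensity.

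**Run your assay below the brightest setting at which that plot still reaches about 0.95.** Put up with the smaller pressure rise. Also, don't go beyond 0.1 mW/mm² until you know intracellular pH is stable there. ChR2 lets protons through, and long exposures can raise pH by a couple of tenths. A wild-type bed will warn you of neither effect.

Use fresh preparations for the alkaloids, keep a nifedipine group, and turn the panel down if that group still responds appreciably. Make sure blue light doesn't degrade your compounds. Follow up positives by patch clamping calcium currents, since other targets can lower pressure too.

Finally, these light levels come from aorta in a single mouse line. Trust your own two curves, and redo them for any new tissue, line, or setup.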